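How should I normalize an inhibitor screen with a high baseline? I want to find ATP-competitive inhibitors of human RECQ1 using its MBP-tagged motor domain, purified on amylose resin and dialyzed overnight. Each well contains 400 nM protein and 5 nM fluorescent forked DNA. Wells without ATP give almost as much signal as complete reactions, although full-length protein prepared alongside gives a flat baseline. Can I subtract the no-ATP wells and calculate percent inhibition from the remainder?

Best answer: Hold off, because you may be subtracting the very activity you want to inhibit. A truncated motor can apparently keep enough nucleotide through purification and overnight dialysis to unwind DNA, even when its full-length parent does not. One nucleotide per subunit would give you eighty per fork.

Read A260/A280 for both proteins, blanking with their dialysis buffer. Expect about 0.6 for clean protein, while a value near 1 suggests nucleotide or nucleic acid. Dialyze the motor against fresh buffer until its ratio settles near 0.6, testing for nucleic acid if it will not fall. Confirm by SDS-PAGE that it is intact.

Now compare the old and redialyzed stocks at equal concentrations, with and without ATP. If the baseline vanishes and ATP restores unwinding, screen with the redialyzed stock and use its no-ATP wells to define full inhibition. Losing both signals suggests damage, whereas a surviving baseline calls for nuclease and passive melting tests. Before screening, verify the products on a gel and check that a Walker A lysine-to-alanine version is inactive.

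Evidence for such retention is limited and indirect, so let your own comparison decide.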